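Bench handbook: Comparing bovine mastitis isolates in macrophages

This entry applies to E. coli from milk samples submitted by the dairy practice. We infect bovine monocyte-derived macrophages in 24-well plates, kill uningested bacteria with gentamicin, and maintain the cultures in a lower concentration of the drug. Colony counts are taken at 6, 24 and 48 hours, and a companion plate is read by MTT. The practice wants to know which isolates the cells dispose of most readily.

Count the medium as well as the cells. A bacterium that leaves a macrophage alive is killed by the drug, and lysate counts credit that death to the macrophage. MTT can read normal while a minority of dying cells expel bacteria.

1. Pilot every isolate for growth in the assay medium, because multiplication would exaggerate release. Incubate macrophage-free supernatant and plate samples at intervals, or watch for divisions by microscopy. Optical density can overlook early divisions at these low numbers. Whether released bacteria grow within two hours is unsettled, so use two hours as the collection period only if yours do not. Otherwise, shorten it and confirm that release is detectable.
2. Wash and lyse baseline wells straight after the high dose. Their colony count, L0, corrects for unequal uptake.
3. Maintain separate wells in the low dose for each time point, since harvesting destroys the culture.
4. At the start of each collection period, wash at least twice and add medium without antibiotic, so that emerging bacteria survive. Plate the final wash to reveal carryover. Never leave the drug out overnight, as outside growth would swamp the count.
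5. At harvest, take all the supernatant before any washing, or the released bacteria will be discarded. Plate it, spinning it down first if bacteria are scarce, to obtain S per well.
6. Lyse and plate the same well to obtain a matching intracellular count, L.
7. Report retention, L/L0, release fraction, S/(S+L), and total viable recovery, (S+L)/L0. Order isolates by retention and print release beside it.

Low retention supports clearance only when release is also low. With high release, tell the practice that poor survival has not been shown. Adding S does not restore bacteria lost earlier, so an unchanged order proves little. Estimate cumulative loss only from several periods, and use live imaging where available to tell ejection from cell detachment. If release stays low and similar throughout, the usual order stands.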